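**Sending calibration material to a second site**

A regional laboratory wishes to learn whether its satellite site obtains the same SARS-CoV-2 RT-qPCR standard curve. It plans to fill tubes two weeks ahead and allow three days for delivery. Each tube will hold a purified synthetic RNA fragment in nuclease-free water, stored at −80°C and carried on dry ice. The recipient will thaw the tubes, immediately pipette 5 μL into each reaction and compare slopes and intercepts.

A Cq value arises from the number of intact target molecules entering a reaction and the efficiency with which they are copied. With a crude respiratory specimen, those molecules arrive alongside nasal RNases, potentially infectious virus and whatever liquid was in the collection tube.

For such specimens, the default is to prefill tubes with water containing 0.4 mg/mL proteinase K, process within three days and heat under containment before opening. The dilute enzyme remains active in water for more than two weeks at room temperature, and SARS-CoV-2 RNA in spiked nasal fluid keeps in it for three days. Using water also avoids the inhibition that Hanks-based medium causes when several microliters are added directly.

The calibration shipment has a similar timetable, but its tubes contain purified synthetic RNA that stays frozen until use. There are no secretions to digest, no virus to inactivate and no transport medium to inhibit amplification. The usual handling of RNA standards is correct. The laboratory should ship the tubes as planned, and the recipient should thaw them and load 5 μL per reaction.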